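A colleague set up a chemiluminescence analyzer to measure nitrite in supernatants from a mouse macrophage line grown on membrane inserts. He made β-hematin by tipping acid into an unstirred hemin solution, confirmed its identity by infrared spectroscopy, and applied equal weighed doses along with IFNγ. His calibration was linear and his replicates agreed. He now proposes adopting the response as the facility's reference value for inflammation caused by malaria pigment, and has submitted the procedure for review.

Establish the crystal size before adopting any reference value. His synthesis favors aggregated nanocrystals, which pass infrared inspection yet stimulate more per microgram than parasite-sized synthetic crystals. At 50 µg/ml, expect roughly a tripling of IFNγ-induced nitric oxide instead of a doubling, although these magnitudes rest on one mouse line. An accurate analyzer will faithfully record that excess. He should proceed as follows.

1. Stir 500 mg hemin gently in 100 ml degassed 0.1 M NaOH for 30 minutes. Continue stirring while dripping in propionic acid over 20 minutes to about pH 4. Turn off the stirrer and keep the mixture at 70°C for 18 hours.

2. Give the solid three washes of three hours in 0.1 M sodium bicarbonate, alternating with water. Follow with three alternations of methanol and water, then dry under vacuum over phosphorus pentoxide.

3. Examine every batch by scanning electron microscopy, requiring uniform 0.8–1.0 µm crystals. Also measure the (031) and (131) peaks by Cu Kα powder diffraction, allowing for instrumental broadening. Half-maximum widths should be about 0.3°, while 0.8° signals nanocrystals. Oversized crystals also give sharp peaks, so both checks are needed. Remake any failure.

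4. Apply 5, 25 and 50 µg/ml with and without 100 U/ml IFNγ, and collect supernatants at 24 hours. Divide nitrite from the combined treatment by that from IFNγ alone. Crystals by themselves should cause no rise.

5. Run the original powder alongside to measure its bias. Do not rescale the old readings by surface area, because activity changes much less than size.

6. Compare the validated batch with natural pigment at equal heme doses on the same type of insert. Lipid-bearing natural pigment can stimulate more than acid-precipitated hemozoin, so his original value could even be too low. That evidence apparently comes from one group and involves unsized crystals, leaving him to establish the direction in his own cells.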